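When washed human platelets are added to a tumor cell monolayer to induce epithelial-to-mesenchymal transition (EMT) genes, ordinary culture medium does not always give the full response. In confluent TE11A esophageal carcinoma cells in serum-containing DMEM, 2 mM of the calcium chelator EGTA strengthens the induction of vimentin mRNA by platelets, whereas more than 3 mM almost abolishes it. On its own, 2 mM EGTA leaves baseline EMT gene expression unchanged. Platelets in ordinary medium still induce the genes, but that usual setup understates how strongly these cells can respond.

One possible reason for the gain is that calcium in the medium lets platelets activate before they reach the cells. Another is that EGTA loosens cell junctions and gives platelets better access, which would matter if you study junctions or adhesion. Why an excess blocks the response is unknown.

1. Do not add extra EGTA to be safe. Standard DMEM contains about 1.8 mM calcium, so 2 mM EGTA is roughly equimolar. EGTA binds calcium about one to one, so the same dose would be an excess in a medium with much less calcium. In another medium, match its calcium as a starting point to adjust.

2. Give confluent cells fresh medium, add the EGTA (the tetrasodium salt works), and then add the platelets straight away. Citrate-washed platelets at a final density of about 2 × 10⁷/mL work.

3. Rinse off the platelets and harvest RNA at 18–20 hours. Five hours is too early for vimentin.

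4. With another cell line, medium or platelet preparation, compare the same platelets with and without calcium-equimolar EGTA in replicate wells on one plate, each with a matching no-platelet control. Keep the EGTA if vimentin induction rises beyond the replicate scatter while baseline expression stays unchanged.

The gain holds for mRNA in TE11A cells, and it isn't established for protein, invasion, other lines, other media or other platelet preparations. EGTA does not guarantee a large fold change: the parent TE11 line, which starts with far more vimentin, shows only a small fold rise even with it. Ordinary medium is fine when TE11A cells are stimulated with soluble TGF-β at 20 ng/mL, because EGTA does not change that vimentin response.

For platelet stimulation of TE11A cells in DMEM, use 2 mM EGTA by default. In other systems, try a calcium-equimolar dose before calling the cells weakly responsive.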